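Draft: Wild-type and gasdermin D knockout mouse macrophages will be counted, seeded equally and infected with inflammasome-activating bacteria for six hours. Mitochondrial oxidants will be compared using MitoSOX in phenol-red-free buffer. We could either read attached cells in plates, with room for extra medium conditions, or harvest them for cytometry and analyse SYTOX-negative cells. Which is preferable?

Comments: Unequal starting density is the obvious objection to plates, but you are seeding counted cells.

Both options, however, measure only cells that withstand the treatment, which tends to exclude those responding most. Selecting brain microglia by CD11b carries a similar risk: after developmental Arp2/3 loss, the most altered cells lose much of that marker, for unexplained reasons.

Here, SYTOX enters gasdermin pores, so your gate would reject the cells of interest. Plates lose wild-type signal through rupture. Either could conceal higher wild-type oxidants, but rupture is preventable, so choose plates.

1. Run infected and uninfected cells of each genotype with and without 5 mM glycine, which prevents lysis while pores remain open.
2. Maintain glycine from an hour before infection through reading.
3. Confirm that it equalizes lactate dehydrogenase release.
4. Test whether a wild-type excess emerges under protection.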